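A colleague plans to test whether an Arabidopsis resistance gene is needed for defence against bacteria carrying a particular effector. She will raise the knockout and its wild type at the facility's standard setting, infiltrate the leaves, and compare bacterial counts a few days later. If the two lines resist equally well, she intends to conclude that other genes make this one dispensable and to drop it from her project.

Equal counts would not justify dropping the gene, because they would describe only one temperature. Without RPS4, Col-0 holds back infiltrated DC3000(avrRps4) normally at 22°C, with some help from SNC1, but has no resistance left at 24°C. Labs differ in their results, and the effect isn't established for other receptors, so she should test her own case.

I would first try adding a warmer setting at which her wild type still resists. At each setting, both lines should receive effector-carrying and empty-vector bacteria. Protection is how far the effector lowers the log count. She should match light and humidity, then repeat with the chambers exchanged.

If wild type is unprotected, she needs to cool down or fix the assay. An equal loss in the knockout makes either setting usable, while a greater loss in the warmth means measuring there and reporting both. Full protection throughout leaves either a persistent backup or no role for the gene.

My recommendation is to keep the gene until that comparison is done.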